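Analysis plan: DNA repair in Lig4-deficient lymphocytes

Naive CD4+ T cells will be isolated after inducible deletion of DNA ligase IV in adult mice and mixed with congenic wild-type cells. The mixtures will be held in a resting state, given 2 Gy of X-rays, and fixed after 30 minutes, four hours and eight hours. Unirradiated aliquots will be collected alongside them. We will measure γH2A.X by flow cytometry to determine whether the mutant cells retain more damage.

The standard analysis treats higher residual γH2A.X as poorer repair, which can mislead when a mutation removes the sources of the signal. Proliferating T cells normally stain strongly, and Apex1 loss can dim them despite increasing abasic sites and apoptosis, probably in part through reduced incision and cycling. Laboratories disagree on that effect, so any extension to Apex1 should test it with separate lesion measurements.

Here, radiation creates the breaks directly in resting cells, and ligase IV acts to seal them. We will therefore use the standard analysis.

We will gate on live, single, cleaved caspase-3-negative cells and record median intensity by genotype. At each time, we will subtract the matching unirradiated value. The residual fraction will be the corrected intensity at four or eight hours divided by the corrected intensity at 30 minutes.

The primary endpoint will be the eight-hour residual fraction, compared between genotypes within each mixture, with independent donor pairs as replicates. We predict a larger fraction in the mutant and will interpret it as delayed break repair.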